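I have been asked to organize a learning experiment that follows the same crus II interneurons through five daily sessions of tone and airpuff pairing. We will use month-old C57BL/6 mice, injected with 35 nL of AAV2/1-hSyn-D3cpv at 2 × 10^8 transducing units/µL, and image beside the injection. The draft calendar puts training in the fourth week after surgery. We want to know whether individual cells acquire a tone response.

I can't track cells in week four when their usable period runs from days 3–4 to around day 6. Blebbing and death come next, and since that evidence is only visual, I can't say when responses start failing.

Five sessions need the roughly doubled time from intraperitoneal 15% D-mannitol in PBS, 30 mL/kg, 15 minutes before virus, with window implantation 24 hours afterward. I'll habituate before surgery and pencil in days 4–8, a calendar still unproven. Pilot stacks every 2–3 days will set my deadline, 2–3 days ahead of the first blebs.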